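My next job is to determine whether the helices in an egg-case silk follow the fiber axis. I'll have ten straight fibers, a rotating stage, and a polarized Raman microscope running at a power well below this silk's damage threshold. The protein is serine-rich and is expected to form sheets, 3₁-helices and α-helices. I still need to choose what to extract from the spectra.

Laser damage is the usual fear, but the low power takes care of it.

What bothers me is that two kinds of helix would land in the one peak I'd normally use, amide I at 1658 cm⁻¹. Fold a rise and a fall into one figure and it can look as though nothing is there. Recovering fungal mutants do this to a pellet shape score, gaining in roundness what they lose in smoothness.

My rise would be axial α-helices, with P = (I∥ − I⊥)/(I∥ + I⊥) near +0.7, and my fall axial 3₁-helices, near −0.7. I could write "random" about a fiber in which both are aligned. Cancellation in real silk is only an inference, so I'll test for it.

I'll collect 1150–1750 cm⁻¹, fit each pair jointly, and get P from heights at 1266, 1241 and 1416 cm⁻¹ as well. Errors will come from the ten fibers and about 15 refits with shifted starting values. Sheets contaminate 1241, so it only counts as support. Flat amide I with polarized 1266 and 1416 will mean oriented helices, probably both types. I'll write "consistent with random" only if all four are pinned near zero.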